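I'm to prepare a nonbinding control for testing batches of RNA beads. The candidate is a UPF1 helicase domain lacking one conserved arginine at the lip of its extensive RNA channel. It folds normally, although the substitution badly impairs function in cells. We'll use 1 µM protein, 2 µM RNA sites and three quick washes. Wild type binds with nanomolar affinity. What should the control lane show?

I'd ordinarily worry about unfolded protein sticking to beads, but this mutant folds properly. What bothers me is expecting a partial defect to give zero in a forgiving test. Excess input can keep a response high despite considerable impairment. Strong interferon induction similarly masks a kinase's inhibition of protein recruitment to parasite vacuoles, possibly through sheer excess of target.

Our excess is RNA. Even at a dissociation constant of 1 µM, about 59% would bind before washing, and we might discard good beads as sticky.

So I expect a band near wild type or slightly weaker, whatever the cellular phenotype, probably because the other backbone contacts suffice. Experience elsewhere is mixed, so I'll first compare both proteins on trusted beads, normalized to input. If the mutant binds, I'll use wild type on RNA-free beads as the negative control.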